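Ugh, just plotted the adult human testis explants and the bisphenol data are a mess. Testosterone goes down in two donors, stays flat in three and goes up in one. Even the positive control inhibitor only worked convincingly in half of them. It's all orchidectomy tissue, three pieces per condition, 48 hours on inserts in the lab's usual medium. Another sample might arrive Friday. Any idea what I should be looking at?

Look at the positive control first. If it only works in half the donors, the assay can't yet resolve a modest bisphenol effect. I'd consider these causes, in order.

1. Variation between pieces is my best bet, because Leydig cells are patchily distributed and three pieces won't average that out. Cut four to six pieces of about 3 mm³ per condition, randomise them across wells and give them 24 hours without treatment. Express each well's later secretion relative to its own baseline, then to that donor's vehicle wells.

2. Testosterone carried over in the tissue may be hiding inhibition. Adult testis contains plenty, and it leaks out even when synthesis stops. Rinse well, change the medium after the first few hours, then collect and re-dose every 24 hours, judging effects on the last interval.

3. Some donors' tissue may barely be making steroid. Check age, reason for surgery, hormonal treatment, chemotherapy and time to culture. Exclude donors on oestrogens or androgen deprivation, sample well away from tumours, and aim to plate within two hours.

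4. The medium may give too little stimulation. If it lacks gonadotropin, add hCG at around 1 IU/mL. Serum also binds test compounds, so use a consistent serum-free recipe.

Your existing data are the quickest way to separate these. Plot raw testosterone for every well, by donor. Widely scattered vehicle wells point to sampling, while low output that the inhibitor can't reduce suggests inactive tissue. Substantial output that resists inhibition suggests carryover or a bad inhibitor stock, especially if the failures are the most recent runs. If you use an immunoassay, also check that diluted samples fall within the standard curve.

On Friday, I'd run just vehicle, fresh 10 µM ketoconazole and one bisphenol concentration, all with hCG, a baseline day and matched DMSO at 0.1% or less. Fix the pieces afterwards for histology. Decide beforehand what makes a donor usable, such as 50% suppression by ketoconazole. If that still fails, spend the next sample on a time course with and without hCG and inhibitor.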